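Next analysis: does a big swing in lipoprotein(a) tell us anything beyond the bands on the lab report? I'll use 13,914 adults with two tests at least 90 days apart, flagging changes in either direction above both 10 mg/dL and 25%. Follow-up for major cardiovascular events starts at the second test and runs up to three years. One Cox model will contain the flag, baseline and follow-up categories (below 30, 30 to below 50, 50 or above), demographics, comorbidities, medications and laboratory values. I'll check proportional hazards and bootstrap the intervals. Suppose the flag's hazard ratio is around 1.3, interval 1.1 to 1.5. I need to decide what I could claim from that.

The coefficient compares flagged and unflagged patients with the same baseline band, follow-up band and clinical covariates. Its meaning depends on what else differs between them.

One concern is that the flag and both bands come from the same two measurements. However, the bands do not determine the flag. A move from 60 to 90 mg/dL is flagged without changing band, while 28 to 32 changes band without being flagged. Collinearity mainly inflates uncertainty, and severe overlap would produce a wide or unstable bootstrap interval. An interval of 1.1 to 1.5 shows that adequate independent information remains. Nor is this overadjustment, since holding the bands fixed is exactly what the question requires.

A second concern is that concentration does not cancel completely within a band. Flagged patients may have higher levels, because a 10 mg/dL change is uncommon at very low concentrations and the top band is open-ended. Yet the risk gradient is shallow. At roughly 10 to 20% more hazard per 50 mg/dL, a residual difference of 10 to 20 mg/dL contributes only about 2 to 8%. Explaining the whole 30% would take a difference of around 70 mg/dL or more, which is unlikely. Even that contribution would be information the bands miss. Similarly, swings may reflect inflammation, kidney disease or treatment changes, which limits a causal interpretation without erasing a prognostic one.

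The supportable claim is that, among adults tested twice, a large change in either direction is associated with about a 30% higher hazard of major cardiovascular events over up to three years, with an interval of 10 to 50%, beyond both reported bands and the measured covariates. This does not establish that swings cause events or that retesting improves care. Claiming independence from exact concentration would require modelling it continuously, and claiming useful individual prediction would require validated gains in predictive performance.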